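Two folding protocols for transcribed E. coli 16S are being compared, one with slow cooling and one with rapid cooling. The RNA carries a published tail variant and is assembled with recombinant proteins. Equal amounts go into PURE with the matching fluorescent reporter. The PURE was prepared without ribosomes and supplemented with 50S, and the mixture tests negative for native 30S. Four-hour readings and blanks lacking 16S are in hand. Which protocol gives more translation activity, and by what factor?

Begin with the sources of fluorescence. While output is proportional to active subunits,

F = B + aE + bN,

where B is background, E and N are the amounts of engineered and native 30S, and a and b are their outputs per subunit on this reporter.

Trouble arises when bN rivals aE, as it can when native ribosomes accompany weakly active new subunits. The value of b varies by lab, from undetectable to about 10% of its value on a normal message, so it would need checking with native ribosomes alone. If it were appreciable, complementing both the standard strong Shine–Dalgarno sequence and its 16S partner would be one way to reduce it. Nothing in the equation requires engineered subunits to ignore other messages.

Here, however, the mixture contains no native 30S. With N = 0, the last term vanishes whatever b is, leaving F − B = aE. The ordinary calculation therefore holds:

Relative activity = (F for slow cooling − B) / (F for rapid cooling − B).

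Keep the published pair, subtract the blanks and compare replicates. A ratio reliably above one favors slow cooling.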